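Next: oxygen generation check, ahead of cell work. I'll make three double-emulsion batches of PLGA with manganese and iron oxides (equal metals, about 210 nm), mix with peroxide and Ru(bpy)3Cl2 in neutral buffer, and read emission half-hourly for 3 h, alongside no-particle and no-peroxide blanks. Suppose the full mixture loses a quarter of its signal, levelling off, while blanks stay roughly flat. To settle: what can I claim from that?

Dissolved oxygen quenches Ru(bpy)3 emission, and manganese oxides decompose peroxide to oxygen at neutral pH, so a decline is the expected response. Its size is also reasonable. Air-saturated buffer holds about 0.25 mM oxygen, and with a quenching constant of roughly 2 per mM, losing a further quarter of the signal requires about 0.5 mM. That rough doubling would consume around 0.5 mM peroxide, plus enough to replace escaping gas.

The first alternative is dimming without oxygen, through bleaching, attack by peroxide, or adsorption and quenching by the particles. Any of these would have to approach 25% to explain the result. However, the no-particle blank contains dye and peroxide, the no-peroxide blank contains dye and particles, and both receive the same seven brief readings. Their flat traces leave little room for such effects.

Those blanks cannot exclude radical damage that needs metal and peroxide together. Here, though, iron oxide is a poor Fenton catalyst at neutral pH, manganese oxide favours decomposition to oxygen, and the dye is a robust complex. Short-lived radicals formed within PLGA would also tend to react before reaching dissolved dye. Destruction of a quarter of the probe is therefore much less likely than ordinary quenching. Recovery of emission after removing the excess oxygen would provide simple confirmation if wanted.

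The result supports the claim that the particles generate oxygen from peroxide in neutral buffer, as indicated by about 25% quenching of an oxygen-sensitive probe, and it justifies moving to cell work. The percentage is not an oxygen yield without calibration, and the plateau could reflect peroxide depletion or a balance between production and escape. The claim applies to the peroxide concentration tested, with oxygenation of cells still to be shown.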